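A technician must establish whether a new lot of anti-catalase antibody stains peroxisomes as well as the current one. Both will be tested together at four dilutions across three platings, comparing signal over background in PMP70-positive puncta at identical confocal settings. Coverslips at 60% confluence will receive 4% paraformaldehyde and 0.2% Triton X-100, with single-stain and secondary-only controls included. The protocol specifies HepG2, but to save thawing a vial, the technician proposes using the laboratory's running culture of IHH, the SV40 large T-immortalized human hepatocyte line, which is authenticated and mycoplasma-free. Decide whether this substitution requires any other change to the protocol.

The quantity of interest is the performance of one antibody lot relative to another in the same cells. Both lots will be run together across the same dilutions and platings, so any difference between IHH and HepG2 in catalase abundance, peroxisome number or autofluorescence applies to both. No historical HepG2 value is needed as a benchmark, and authentication and mycoplasma testing remove the usual doubts about a running culture.

With clean single-stain and secondary-only controls, the comparison could still be uninformative if the cells had little catalase inside their peroxisomes. PMP70 marks the membrane and can label organelles whose matrix import is defective, so two lots might look equally weak over perfectly good puncta. That would require very low expression or a substantial import defect, however. IHH cells derive from hepatocytes, which are rich in peroxisomes and catalase, and large T immortalization acts chiefly through p53 and Rb, giving no particular reason to expect loss of import. A modest cytosolic pool would reduce contrast for both lots alike. Moreover, the current lot will display the catalase distribution on the first coverslips, so such a failure could not pass unnoticed, and a separate pilot would merely duplicate that observation.

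Both lines are human, so the swap introduces no question of species reactivity. Fixation in 4% paraformaldehyde followed by 0.2% Triton X-100 is a standard way to expose peroxisomal matrix proteins and relies on nothing peculiar to HepG2. At 60% confluence, adherent IHH cells should offer ample cytoplasm in which to resolve puncta. Abundant antigen or excess antibody might disguise a weaker lot at one concentration, but four dilutions should expose a meaningful shift in titer, and three platings show how that shift compares with ordinary variation. Identical confocal settings need only hold between the lots being compared, as already planned.

The substitution requires no other change, and the technician can use the running IHH culture with the protocol as written.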